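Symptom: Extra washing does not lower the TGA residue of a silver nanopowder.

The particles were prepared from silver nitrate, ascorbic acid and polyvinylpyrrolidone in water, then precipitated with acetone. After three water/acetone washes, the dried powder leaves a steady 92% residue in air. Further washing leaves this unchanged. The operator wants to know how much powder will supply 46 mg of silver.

Diagnosis: No fault is indicated. A stubborn residue can conceal salt when sodium borohydride is the reductant, because acetone can bring down sodium borate on every wash and heating does not remove it. This preparation used ascorbic acid and contains no source of boron, so no borate correction applies. The organic material burns away in air, and a constant residue is consistent with a firmly held coating.

Action: Read the final plateau as silver in the normal way. Divide 46 mg by 0.92 and weigh out 50 mg of powder.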